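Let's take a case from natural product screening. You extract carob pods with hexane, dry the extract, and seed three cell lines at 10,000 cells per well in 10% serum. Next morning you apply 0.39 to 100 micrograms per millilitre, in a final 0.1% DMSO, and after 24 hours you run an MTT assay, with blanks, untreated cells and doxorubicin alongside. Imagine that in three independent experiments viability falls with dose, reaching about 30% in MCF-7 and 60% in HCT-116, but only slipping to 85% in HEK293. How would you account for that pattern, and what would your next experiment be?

We might first wonder about the DMSO, but these lines generally tolerate 0.1% for 24 hours, and a solvent held constant across doses cannot explain a response that deepens with dose. MTT measures metabolic activity, so the fall could reflect death, slower growth or reduced metabolism. Only MCF-7 crosses 50%, placing its IC50 below 100 micrograms per millilitre and the other two above. We therefore conclude that lipophilic carob constituents reduce viability differentially, affecting MCF-7 most, HCT-116 moderately and HEK293 barely. Next we would treat all three lines at around the MCF-7 IC50, alongside vehicle controls, and combine cell counts with annexin V/propidium iodide staining to distinguish killing from growth inhibition.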